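If you measure base excision repair patches in an extract, using a plasmid closed by ligation in vitro, your substrate is relaxed, and that can hide patches longer than two nucleotides. In Xenopus egg extract, a uracil plasmid that gives only one- and two-nucleotide patches when relaxed behaves very differently when negatively supercoiled. About two-thirds of its patches, counted from the lesion downstream, then exceed two nucleotides, and many reach seven or more. Testing only the ligated circle could lead you to report a two-nucleotide limit that the repair enzymes do not have.

The starting supercoiling causes this shift, even though repair cuts the DNA and a cut releases supercoils. A likely explanation is that supercoiling changes how proteins assemble before the cut.

Assay a gyrase-supercoiled plasmid alongside the relaxed one. Split one ligated preparation, and treat 150 µg of plasmid, at about 1.5 µg/µl, with 0.5 µl of Supercoil-It HS in 1× buffer for three hours at 37°C. Extract with phenol-chloroform and precipitate. Take the other half through the same steps without enzyme, and confirm both topologies on an intercalator-free or chloroquine gel.

Compare the two forms at equal DNA and extract concentrations, because even a two-fold change in extract concentration shifts patch sizes. A workable starting point is 150 nM plasmid and 1.5 µg/µl extract protein for about an hour. Confirm that repair is complete.

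In egg extract, supercoiling lengthens patches at uracil, abasic and reduced abasic sites, and in more than one sequence. Relaxed DNA does not always stop at two nucleotides, however. Reduced abasic sites and some downstream sequences give a share of longer patches without supercoiling, so include several sequences before generalizing.

The large topology effect is not universal. In human HEK293 whole-cell extract, with at least one sequence, supercoiling has only a modest effect and two-nucleotide patches remain the largest class. Cellular DNA is negatively supercoiled, but that alone does not establish that patches on supercoiled plasmid match those in living cells.

In any new extract, run both forms before drawing conclusions about patch length. If the distributions differ by more than replicate scatter, report both, each with its topology. If they agree, use the relaxed plasmid for that extract, lesion and sequence.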